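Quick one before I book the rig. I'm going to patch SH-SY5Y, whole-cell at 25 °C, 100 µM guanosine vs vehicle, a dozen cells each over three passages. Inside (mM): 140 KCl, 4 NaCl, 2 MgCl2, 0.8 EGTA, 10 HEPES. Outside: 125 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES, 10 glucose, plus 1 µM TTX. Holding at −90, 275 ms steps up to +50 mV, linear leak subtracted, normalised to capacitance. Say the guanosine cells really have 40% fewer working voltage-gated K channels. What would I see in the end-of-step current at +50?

Current is channel number times open probability times single-channel current, so with gating unchanged it scales with the number of working channels. Your solutions put the potassium reversal potential near −90 mV, giving about 140 mV of driving force at +50, where activation is close to maximal. TTX removes the sodium current, calcium current is small there, and after leak subtraction the current at 275 ms is mostly delayed rectifier.

Series resistance could shrink the difference, since larger currents lose more voltage. But roughly 1 nA through 5 MΩ left uncompensated costs 5 mV in controls and 3 mV in treated cells. Against 140 mV, that changes a 40% reduction by only about one percentage point. Dividing by capacitance takes care of variation in cell size, and if the scatter between cells is roughly 30%, a dozen per group should resolve the effect.

You should see an end-of-step current density about 40% lower with guanosine, for example 30 pA/pF against 50 pA/pF with vehicle.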